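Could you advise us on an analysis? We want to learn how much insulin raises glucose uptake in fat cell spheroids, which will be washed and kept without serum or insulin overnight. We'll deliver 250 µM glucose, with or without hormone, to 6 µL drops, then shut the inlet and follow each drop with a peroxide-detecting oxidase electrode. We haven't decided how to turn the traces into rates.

Residual insulin in the controls is what people usually ask about, but your washing and overnight withdrawal deal with that. I would think about what shutting the inlet does to a sensor that generates the very thing it measures. Without washout, the product can stay behind and keep registering long after the substrate has declined.

In your drops, lingering peroxide could flatten both sets of traces. A flow calibration would then understate uptake, and you might miss a real insulin response. How badly this happens differs among setups, for reasons that haven't been tested.

Start with a trial at your intended volume, glucose level and duration. Fit every drop with an enzyme-free, hydrogel-coated electrode, and include drops with no spheroid. You can use direct calibration if the enzyme-free current remains a small part of the signal and the empty drops give the right glucose once you account for evaporation.

If there is substantial peroxide, model it as a species of its own. Stop the flow on peroxide alone to get its clearance constant. Then record your samples for hours, tracking drop height, and fit two exponentials to the background-subtracted, evaporation-corrected current. One should match peroxide clearance. Subtract the enzyme's rate constant from the other, and compare what remains with and without insulin. The evidence for this model is thin, so check absolute rates by assaying glucose in some harvested drops.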